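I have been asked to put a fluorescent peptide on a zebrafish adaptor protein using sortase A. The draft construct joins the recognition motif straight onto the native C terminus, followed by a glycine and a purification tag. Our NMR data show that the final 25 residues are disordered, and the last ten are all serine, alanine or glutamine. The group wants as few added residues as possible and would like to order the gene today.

My first question is whether anything needs to go between the tail and the motif. Even a flexible tail can ligate slowly when aspartates and glutamates cluster in roughly the last five positions, and in that case I would add a glycine. A motif pressed against a folded domain can also need a spacer, simply to give the enzyme room.

Here the last ten residues include no acidic side chains, and the fold is 25 residues away. Neither concern applies, so a spacer would move us further from the native protein for no clear benefit. I will order the construct as drawn, keeping the customary glycine after the motif.

Once it is purified, I will run the usual small pilot at room temperature with our fluorescent peptide at its planned concentration, sampling every half hour for four hours. From the deconvoluted intact mass spectra, I will divide product area by the total for product, substrate and hydrolyzed protein, grouping adducts with their parents. The plateau will set the reaction time, and I will check the labeled adaptor's binding against the native protein.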